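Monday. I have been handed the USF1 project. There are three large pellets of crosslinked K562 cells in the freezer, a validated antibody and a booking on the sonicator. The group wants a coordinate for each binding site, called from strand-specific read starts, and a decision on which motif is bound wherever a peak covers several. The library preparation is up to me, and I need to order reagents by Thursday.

My first thought is on-bead tagmentation, since it is quick and cutting near the protein sounds like better resolution. But what does the caller need? It needs forward 5′ ends left of the site and reverse ends right of it. Sonicated fragments provide that because they span the crosslink. Tagmentation puts both kinds of end on both sides, probably because cut pieces stay attached through the washes. It can also favor longer fragments and adds sequence bias. I would lose resolution, and neither more Tn5 nor a shift for its 9 bp duplication would rescue it. I have plenty of cells, so I am ordering ligation reagents. That is the main decision.

First I will shear all three pellets to the same short size, since those breaks set my resolution. After the IP, I will elute, reverse crosslinks and purify, then end-repair, A-tail, attach adapters with T4 DNA ligase and index by PCR. I must remove adapter dimers without losing short inserts, on a gel if necessary. Paired-end sequencing will give me the insert sizes.

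The evidence behind this choice comes from only a few factors, so I want a pilot. I will plot each strand's ends around strong, isolated motifs over 200 bp and also 2 kb, where shoulders cannot hide. After subtracting background, I will add forward ends on the left to reverse ends on the right and divide by all ends in the window. I want nearly 1, whereas 0.5 would mean complete mixing.

Then I will measure the lobe separation d, move forward ends right and reverse ends left by d/2, smooth, and take summits. Summit-to-motif distances and replicate agreement will set my tolerance. Any motifs closer together than that get reported as unresolved. If the group needs near-base positions, I will propose ChIP-exo.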